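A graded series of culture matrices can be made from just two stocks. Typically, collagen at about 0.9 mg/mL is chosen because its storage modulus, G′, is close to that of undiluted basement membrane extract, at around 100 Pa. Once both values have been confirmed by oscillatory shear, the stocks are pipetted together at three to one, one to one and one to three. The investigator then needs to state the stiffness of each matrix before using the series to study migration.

The usual approach is to assign the shared modulus to every mixture, perhaps allowing for slight stiffening as extract fills the collagen pores. This overlooks how steeply stiffness depends on concentration. Collagen at half strength retains only about a quarter to an eighth of its G′. The extract is diluted too, so it cannot make up the loss, and it may hinder connections between fibrils.

The expected curve therefore stays level to about 25% extract, sinks below both pure gels at 50–75%, and recovers towards pure extract. Establish the curve for the stocks at hand as follows.

1. Write down the final collagen concentrations. Here they are 0.68, 0.45 and 0.23 mg/mL.

2. Dilute each stock serially with buffer and fit log G′ against log concentration. Call the slopes a for collagen and b for extract.

3. For each extract fraction f, calculate the dilution-only baseline G′(f) = Gc(1−f)^a + Ge·f^b from the pure moduli Gc and Ge. Taking both slopes provisionally as two gives about 50 Pa at the midpoint. The formula has not been validated, and the softening it predicts at 25% may not appear.

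4. Using a single extract lot, gel at least three samples per mixture on the rheometer for 30 minutes at 37 °C. Measure at 1 Hz and 1% strain, and report these values. Exceeding the baseline suggests reinforcement, while falling short suggests interference.

5. Compare fibril length and branching with those of equally buffer-diluted collagen by confocal reflection microscopy. Extract alone shows no fibrils.

6. Regard migration in softened mixtures as confounded by simultaneous changes in ligands, stiffness and connectivity. To remove collagen dilution, hold its final concentration steady with a stronger stock and remeasure, since stiffening is then possible.

Support for this curve is limited and does not separate dilution from interference. The dip may move with collagen source, concentration and extract lot.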